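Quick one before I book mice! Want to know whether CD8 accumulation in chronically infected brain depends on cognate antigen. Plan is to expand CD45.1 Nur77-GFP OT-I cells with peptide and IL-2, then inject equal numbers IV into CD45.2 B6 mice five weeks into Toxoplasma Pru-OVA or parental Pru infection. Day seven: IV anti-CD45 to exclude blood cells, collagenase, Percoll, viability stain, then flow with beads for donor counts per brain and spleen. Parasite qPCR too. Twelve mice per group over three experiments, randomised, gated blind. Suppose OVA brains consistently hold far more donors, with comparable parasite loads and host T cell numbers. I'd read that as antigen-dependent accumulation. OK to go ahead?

Picture an OT-I cell leaving its IL-2 culture and entering the blood. It is already activated, so it can cross inflamed brain vessels without first meeting antigen. It also loses its cytokine supply, and many of its companions will die. Both groups receive the same cells and face that same withdrawal, so the parental infection gives us a fair baseline for what inflammation alone can recruit and sustain.

Over the next week, our cell may meet OVA in the spleen, at the brain vasculature or within the tissue. It could divide, enter more readily, survive better or stay longer. We cannot separate those routes with one time point, but every one is antigen-dependent accumulation, which is all we are claiming. The spleen counts will help show whether the advantage is systemic or disproportionately in the brain.

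Could the OVA strain simply produce a more inviting brain? Comparable parasite loads and host T cell numbers argue against that. Rejection of donors is also an unlikely explanation, since the hosts are congenic and any response to GFP should affect both groups.

At harvest, the cell sits in warm collagenase alongside released parasite material, where it could encounter antigen and begin making GFP. That would matter if we were using Nur77-GFP to infer signalling in the living brain. Our readout is the number of CD45.1 cells, however, and a short digest is too brief for meaningful expansion. Percoll will lose cells, and antigen-engaged cells may be harder to release or more fragile, but that would tend to shrink the difference. Intravenous labelling deals with blood contamination.

I would go ahead as planned. If the result comes out as described, I am fairly confident it supports antigen-dependent accumulation, with little risk of a handling artefact, while leaving open where and how antigen acts.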